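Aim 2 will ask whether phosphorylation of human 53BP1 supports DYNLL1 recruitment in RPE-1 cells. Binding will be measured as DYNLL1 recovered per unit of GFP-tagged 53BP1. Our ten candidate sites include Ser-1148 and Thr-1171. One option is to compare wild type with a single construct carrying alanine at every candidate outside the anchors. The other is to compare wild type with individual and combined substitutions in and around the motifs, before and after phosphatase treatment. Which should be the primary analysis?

We will use the second. Protecting anchors is insufficient: alanine at Ser-1148 modestly lowers binding and adds to the Thr-1171 defect, probably through direct weakening of the site.

We will cover both predicted footprints, include an anchor-disabled control and verify complete dephosphorylation. Mutant binding below equally treated wild type will be attributed to the residue itself. Phosphate will be judged a probable contributor if treatment lowers wild type to an unchanged mutant's level. For outlying sites, we will first try a mutant preserving both footprints, accepting it only if binding is normal.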